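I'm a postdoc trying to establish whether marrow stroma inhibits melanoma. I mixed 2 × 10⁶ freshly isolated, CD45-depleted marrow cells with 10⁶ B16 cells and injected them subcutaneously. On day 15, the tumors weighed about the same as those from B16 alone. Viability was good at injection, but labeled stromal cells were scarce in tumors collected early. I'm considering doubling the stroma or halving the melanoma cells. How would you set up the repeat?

Suppression by fresh marrow stromal cells can get weaker as their number rises. It can be obvious at one per ten tumor cells, marginal at one to one, and gone at the two to one you used. Both of your proposals would take you to four to one. Your next move should be to cut the stroma twentyfold.

1. Keep 10⁶ melanoma cells and your present isolation. CD45 depletion is enough, so postpone sorting or expansion.
2. Set up groups with 0, 10⁵, 10⁶, and 2 × 10⁶ stromal cells, using about twelve mice each. Declare 10⁵ versus none the primary comparison. Add 3 × 10⁴ if you can, as the best dose may be lower still.
3. Give another group 10⁵ CD45-positive cells or tumor-derived fibroblasts. Neither should suppress growth if the effect is specific.
4. Weigh tumors at about two weeks, and confirm the best dose in an independent experiment.
5. Once a dose works, fractionate. Look for activity among CD31-negative cells, especially those also lacking CD105, with CD31-positive cells for comparison.
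6. Measure Ly6G-positive cells in the tumors, since they tend to rise with suppression. To test whether they are required, use depleting antibody and isotype control, each with and without stroma. You need all four groups because depletion alone can shrink tumors.

The scarcity of labeled cells is no reason to inject more. Stroma can dwindle to roughly one cell in a hundred within days and still leave tumors smaller later, which suggests that it acts early.

Why high doses fail is unproven, although subpopulations might offset one another. The pattern comes from a single laboratory and model, ratio has not been separated from absolute number, and other groups' findings are mixed. Keeping the higher doses lets you check it yourself. If nothing suppresses growth, limit that conclusion to the doses you tested.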